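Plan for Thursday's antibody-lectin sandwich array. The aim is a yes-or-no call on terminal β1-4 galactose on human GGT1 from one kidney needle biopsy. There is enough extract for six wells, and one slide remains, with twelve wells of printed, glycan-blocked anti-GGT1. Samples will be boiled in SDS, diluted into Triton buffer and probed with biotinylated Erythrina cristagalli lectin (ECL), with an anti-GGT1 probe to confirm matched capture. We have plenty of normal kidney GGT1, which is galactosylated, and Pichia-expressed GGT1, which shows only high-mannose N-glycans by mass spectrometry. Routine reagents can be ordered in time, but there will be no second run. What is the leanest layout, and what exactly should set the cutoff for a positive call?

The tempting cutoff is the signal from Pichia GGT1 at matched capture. On the spot, however, ECL meets a dense layer of captured glycans, and whatever holds it through the washes produces signal. Lectins bind at several sites, so weak contacts can add up. Could a mannose-rich surface retain it? Mass spectrometry cannot answer that, and there is no second run to correct an inflated threshold.

That argument only makes binding conceivable. Its strength has to be learned by trying it, and Pichia GGT1 can outshine galactosylated kidney GGT1 with ECL. Whether mannose is responsible remains unproven. This rests on little evidence and does not hold in every lab, so check it with one spare well. Removing galactose from the biopsy itself gives a baseline that avoids the assumption.

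Divide the biopsy between mock and β1-4 galactosidase digests before boiling, giving each two ECL wells and one anti-GGT1 well. Add duplicate ECL wells of mock and digested normal kidney, and the single Pichia well, excluded from the threshold. Call positive when both mock biopsy wells exceed the digested biopsy mean by three pooled standard deviations, provided capture matches and digestion removes most normal kidney signal.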